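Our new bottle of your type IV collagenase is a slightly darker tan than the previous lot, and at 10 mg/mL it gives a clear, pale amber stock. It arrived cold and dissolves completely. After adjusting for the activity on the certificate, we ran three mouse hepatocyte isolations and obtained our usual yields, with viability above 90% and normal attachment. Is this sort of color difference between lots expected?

Yes, that is normal. Type IV collagenase is a crude preparation from bacterial culture, and the amount of pigment carried through varies, so lots range from off-white to brown. A clear, pale amber solution at 10 mg/mL is expected, and color is not a guide to activity.

Three isolations with your usual yield, viability above 90% and normal attachment are the best evidence that the lot is good, so carry on at the adjusted concentration.

Keep the powder cold and dry, and let the bottle reach room temperature before opening to prevent condensation. If you have a long study coming, consider reserving more of this lot now that you have validated it.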